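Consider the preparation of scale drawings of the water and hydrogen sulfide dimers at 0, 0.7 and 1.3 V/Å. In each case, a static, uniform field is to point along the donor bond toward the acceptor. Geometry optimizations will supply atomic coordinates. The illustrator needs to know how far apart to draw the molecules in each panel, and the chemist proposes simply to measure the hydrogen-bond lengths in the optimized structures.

Direct measurement is appropriate here. Length becomes misleading when it stands in for strength: above about 0.5 V/Å, the water dimer gains binding energy with little change in separation. A claim about strength would therefore require energies of monomers in the same field. A scale drawing asks only where the atoms are, and the coordinates answer that question.

Optimize each dimer at each of the three fields, using one level of theory throughout, such as CCSD/aug-cc-pVTZ. Confirm that each calculation has converged. Measure from the donated hydrogen to the accepting oxygen or sulfur atom, and record the heavy-atom separation and the angles needed to place the remaining atoms. The change in length is Δr = r(F) − r(0).

Expect the water panels to show nearly equal hydrogen-bond lengths, whereas the hydrogen sulfide length will respond to the field. Both are faithful pictures of the geometry, and neither requires separate monomer calculations. Give the illustrator the six sets of measurements, and have every panel drawn to the same scale.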